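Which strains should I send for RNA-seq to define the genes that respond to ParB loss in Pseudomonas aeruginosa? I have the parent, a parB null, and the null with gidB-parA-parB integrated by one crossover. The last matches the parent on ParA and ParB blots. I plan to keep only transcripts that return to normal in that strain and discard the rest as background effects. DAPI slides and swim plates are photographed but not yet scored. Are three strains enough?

You need a fourth, with the native locus restored, and your filter should rest on that one. A parB integrant can look normal on both blots while still missegregating chromosomes and moving poorly. Transcripts tied to those defects could stay abnormal, so you would discard real effects. This behavior is documented only narrowly, so score your images to see how your integrant fares.

Before extracting RNA, select a second crossover using a counterselectable marker such as sacB. Establish by PCR and sequencing that the backbone, duplication and null allele have left. Grow all four strains in your RNA-seq medium and harvest at the same phase. Score at least 5,000 revertant cells for missing nucleoids, test swimming and swarming separately, and check both proteins and ParB foci.

If the revertant recovers, keep transcripts that change in the null and return in the revertant, whatever the integrant does. Describe them as dependent on the repaired region. A parB null also loses ParA, so assigning them to ParB needs more, such as a partial deletion retaining its first 90 residues, with ParA preservation confirmed by blot.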